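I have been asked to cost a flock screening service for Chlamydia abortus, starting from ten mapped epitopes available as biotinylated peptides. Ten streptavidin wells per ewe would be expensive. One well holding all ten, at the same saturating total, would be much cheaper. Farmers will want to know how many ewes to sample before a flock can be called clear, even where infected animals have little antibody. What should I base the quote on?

The number of ewes depends on sensitivity, and I cannot assume the ten-well figure survives pooling. A serum generally reads lower on a mixture than on its best peptide, so some infected ewes could pass as clean. My own hunch is that antibodies have trouble finding a second matching peptide to grip.

I will therefore rank the ten individually and pool only the top performers, in equal molar shares totaling 25 pmol per well. That choice matters more than representing every epitope.

Mixtures do well in some hands and badly in others, so I need a direct comparison in sheep. I will run about 15 positive sera, deliberately including weak ones and those recognizing one epitope, alongside negatives, on both layouts with the same detection. Each layout gets its own cutoff from the negatives at matched specificity. Then I count lost ewes. A middling peptide goes in only for a net gain.

If the pool keeps the positives we need, I will estimate its sensitivity on independent sera and calculate sampling from that. Until then, I will quote for separate wells.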